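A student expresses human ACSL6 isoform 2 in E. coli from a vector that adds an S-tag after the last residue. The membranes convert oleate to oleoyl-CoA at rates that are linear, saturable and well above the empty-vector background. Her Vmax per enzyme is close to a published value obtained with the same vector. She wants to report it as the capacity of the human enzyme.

**Can she call this value native?**

No. A short C-terminal tag can leave ACSL6 about tenfold less active per enzyme than an N-terminal tag does, probably by hindering domain closure.

**Why are her checks insufficient?**

Impaired enzymes still give clean curves, and the published enzyme carried the same tag.

**What should she do?**

She should tag the N-terminus, stop at the last native residue and remeasure. Evidence is limited and laboratories disagree, so she should compare both constructs with untagged enzyme, expressed separately and quantified with one anti-ACSL6 antibody. Where they differ, she should report untagged values.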